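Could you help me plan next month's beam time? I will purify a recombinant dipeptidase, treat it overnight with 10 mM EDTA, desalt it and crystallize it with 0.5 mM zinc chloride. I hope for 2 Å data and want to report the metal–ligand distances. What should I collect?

Start with X-ray fluorescence of the crystal and a solution blank, excited at 0.98 Å. EDTA-treated enzymes given only zinc can hold something else, most likely manganese in Trypanosoma brucei acidic leucine aminopeptidase, and both metals give anomalous peaks.

If zinc exceeds the blank with no other transition metal present, model it at strong anomalous peaks with suitable geometry. Otherwise, compare anomalous maps from one crystal at 0.98 and 1.305 Å. At similar quality, zinc falls to about a fifth while manganese rises. Report distances for the element that the spectrum and maps support together.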